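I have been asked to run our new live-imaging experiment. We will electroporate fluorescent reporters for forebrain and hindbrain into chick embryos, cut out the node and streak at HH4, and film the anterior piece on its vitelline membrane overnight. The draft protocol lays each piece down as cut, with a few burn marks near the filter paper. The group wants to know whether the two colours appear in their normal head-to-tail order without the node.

Reporters ride with the tissue, so I have to control its movement before reading their positions. The cut splits the neural plate. With an open slot and room to spread, the halves fold separately, grow forwards, collide and protrude backwards into the gap. Forebrain could finish behind hindbrain without any cell changing identity.

I will clear away yolk and saline, then push the cut edges together with an eyelash knife until they touch. With a soldering iron at about 250°C, I will burn small spots in the membrane all around the explant, close to its edge. This restrains spreading so that the midline can heal. Before filming for about 24 hours, I will recheck contact and record the orientation.

Support for this comes from example movies and stains, with closure and confinement used together. I will use both and pilot a burn distance that holds the seam without scorching. Tightly confined intact embryos will be my controls. Afterwards I will stain for CHORDIN and analyse positives separately, since they may contain node tissue.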